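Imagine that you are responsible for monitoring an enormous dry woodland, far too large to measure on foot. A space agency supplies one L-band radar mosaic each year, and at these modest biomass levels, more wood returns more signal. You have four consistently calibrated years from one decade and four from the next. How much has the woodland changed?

Subtract them and you will probably see stripes, because neighbouring paths were imaged on different days. You might reach for soil moisture data. Yet the relationship can be weak, probably partly because the agency has already adjusted the strips.

So make the years test one another. Four times four gives sixteen maps of annual percentage change, calculated per hectare in linear power. A bad acquisition gives itself away by distorting all four maps it enters.

Look through a window at least three or four paths wide, and cut each map up by days between acquisitions. Ask three questions of each piece. What is its lower quartile? What is its upper quartile? What fraction of its wooded pixels beats the median of all sixteen maps? Any answer outside the local 10th–90th percentiles draws a flag. Slide by a third, repeat, and mask whatever is usually flagged.

Now count each year's surviving pairs. That count is its weight when you average each period's backscatter and dates. Convert to biomass, subtract, and divide by elapsed time. Then look again, because the stripes should have faded and real clearings should still be there.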